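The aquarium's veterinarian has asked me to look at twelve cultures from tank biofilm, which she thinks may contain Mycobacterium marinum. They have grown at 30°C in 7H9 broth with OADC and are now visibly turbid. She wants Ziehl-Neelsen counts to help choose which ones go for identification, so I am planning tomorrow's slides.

These are broth smears, so heat alone would let many cells wash away, and I could dismiss a culture worth identifying. UV-C will turn the albumin from the OADC into an adhesive. After drying the drops and heating them at 65°C for 2 hours, I will leave them bare and face up beneath the closed cabinet's germicidal lamp for at least 4 hours, then stain. Since lamps vary and UV can weaken staining, I will compare counts and color with paper-shielded duplicates and include a medium blank.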